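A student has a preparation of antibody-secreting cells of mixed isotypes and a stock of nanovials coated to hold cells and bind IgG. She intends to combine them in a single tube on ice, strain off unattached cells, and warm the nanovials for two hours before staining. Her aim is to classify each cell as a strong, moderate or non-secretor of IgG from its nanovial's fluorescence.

**1. Why might a cell that makes no IgG score positive, and what prevents this?**

Ice slows secretion without abolishing release. In the crowded tube, IgG from other cells reaches its nanovial and stays bound through every wash. She should give the cells unconjugated anti-IgG, at roughly 25 µg/mL, before combining them with nanovials. It ties up wandering IgG throughout loading.

**2. What should change after loading?**

She must rinse the soluble antibody away on the strainer while everything is cold, or it will compete for the IgG she wants to measure. She should also cut the warm period to about 30 minutes. A plasma cell exports around 10,000 antibodies each second, so two hours can fill the binding sites and merge her strong and moderate classes.

**3. How can she tell whether it worked?**

Evidence for the size of the benefit is limited, so she should load aliquots with and without blocker and stain for surface IgM and IgA. Nanovials holding those cells should lose IgG signal with blocking, while the bright population persists.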